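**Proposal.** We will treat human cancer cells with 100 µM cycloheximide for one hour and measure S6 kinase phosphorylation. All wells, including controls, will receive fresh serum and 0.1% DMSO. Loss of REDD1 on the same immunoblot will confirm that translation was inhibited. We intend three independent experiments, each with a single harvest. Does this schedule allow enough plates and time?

**Review.** Solvent effects would be the obvious worry, but DMSO is matched throughout. Less obviously, you are using a protein's level to vouch for its production, which becomes unreliable when cells have time to readjust disposal. After days of tRNA synthetase depletion, REDD1 and phospho-eIF2α can appear untouched with about 70% of synthesis gone, though whether such readjustment is responsible is unknown. That kind of experiment needs extra plates for labeling and for matched inhibitor treatments.

Yours, however, is an abrupt block lasting one hour. Existing REDD1 decays within that period and is not replaced, so its disappearance is a sound indicator of acute inhibition. You ask nothing more of it than that.

Keep the schedule. Run the three experiments, probe each lysate for REDD1, and report phosphorylated and total S6 kinase with their ratio.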